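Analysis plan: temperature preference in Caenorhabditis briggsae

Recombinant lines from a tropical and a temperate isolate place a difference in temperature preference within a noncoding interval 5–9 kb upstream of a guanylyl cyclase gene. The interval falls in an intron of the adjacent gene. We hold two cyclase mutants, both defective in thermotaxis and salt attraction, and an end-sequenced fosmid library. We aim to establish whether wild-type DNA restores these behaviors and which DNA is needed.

The usual design would use one fosmid containing the cyclase and the mapped interval. Its flaw is that the cross reveals only where the isolates differ. Necessary elements shared by both may lie far beyond the interval or on the opposite side of the gene, so a negative result would say little. We will therefore start wide and narrow afterward.

1. We will confirm the gene's involvement with both independent alleles and complementation tests, so that failed rescue can be interpreted.

2. Our first injection will combine overlapping fosmids, which can recombine within arrays, covering roughly 25–40 kb on each side of the cyclase. The downstream flank will stay long even though the variant is upstream. We will include the entire adjacent gene that houses the interval.

3. Each fosmid will be injected into mutants at about 10 ng/µL with a fluorescent marker.

4. Parallel injections will contain each fosmid alone, a compact genomic construct, or only the marker. Marker transgenes can shift behavior, so the marker-only lines will be our baseline.

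5. We will score at least three independent lines per mixture in at least three assays each. Thermotaxis and salt attraction will be analyzed separately, because correct expression in one cell type does not establish it in another.

6. If only the combination rescues, we will trim each end in turn. We will also test the full span with the cyclase disrupted, since other genes in it could be responsible.

7. If nothing rescues, we will extend the span or use complex genomic carrier DNA before rejecting the gene.

The flank lengths come from one C. elegans locus and may not transfer, so trimming will serve as our check. A need for a long span could reflect distant enhancers or protection from silencing. We will not infer a site of action from any reporter that fails to rescue the behavior concerned.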